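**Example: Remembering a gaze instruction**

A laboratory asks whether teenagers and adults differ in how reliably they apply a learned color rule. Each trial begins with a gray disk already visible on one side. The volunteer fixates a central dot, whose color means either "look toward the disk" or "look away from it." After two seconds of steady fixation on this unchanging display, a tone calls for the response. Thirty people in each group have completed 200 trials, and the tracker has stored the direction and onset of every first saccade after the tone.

Errors in look-away tasks arise in two main ways. A newly appearing stimulus can pull the eyes toward itself before the instruction takes effect, or the person can have ample time and still apply the wrong rule. Under urgent conditions, the pull is strongest for saccades launched about 100 ms after the stimulus. Without urgency, people often make reflex-like errors at 160–250 ms. If responses fall in those ranges, an average confounds capture, lapses and response speed, and accuracy must be plotted against the time from stimulus to saccade.

In this experiment, the disk and instruction have been visible for at least two seconds before any scored movement. Nothing new appears in the periphery when the tone sounds. Even the quickest response therefore comes long after capture has passed, and percent correct measures the rule reliability that the laboratory wants. Analyze it in the usual way.

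1. Remove trials with blinks or lost tracking, using the same criteria for both groups, and report how many were removed.
2. Score first saccades within 45° of the instructed goal as correct and those within 45° of the opposite location as errors. List other directions separately.
3. For each person and instruction, calculate correct / (correct + errors).
4. Compare the groups with people as the independent units, for example by logistic regression with age group, instruction and their interaction as predictors and random effects for participant.
5. Report each group's accuracy and the difference, with a 95% confidence interval.

Laboratories do not all find the same error timing, so check in the stored records that accuracy is similar in the faster and slower halves of the responses. There is no need to add a deadline or collect thousands more trials. Describe the result as a comparison of how reliably the two ages apply a prepared instruction.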